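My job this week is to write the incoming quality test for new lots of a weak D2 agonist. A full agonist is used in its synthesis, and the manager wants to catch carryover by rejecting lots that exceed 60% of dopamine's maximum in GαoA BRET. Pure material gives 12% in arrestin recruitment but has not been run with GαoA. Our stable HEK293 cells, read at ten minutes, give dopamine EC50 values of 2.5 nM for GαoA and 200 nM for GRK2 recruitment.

The limit only works if pure material stays below it, and I doubt that it will. Dopamine's potencies differ eightyfold, which tells me that the GαoA response is heavily amplified. With so many spare receptors, our weak agonist should reach 95–100% unaided. Allowing a rise from 12% to 60% looks generous, yet it would probably fail every clean lot. Contaminated lots would plateau at the same height.

First I will check that expectation, as anyone adopting the test should, because other laboratories' experience is inconsistent. I will run dopamine, pure material and aripiprazole up to about 10 µM, letting each maximum float. The wide range matters because a weak agonist's EC50 moves less between assays than dopamine's. If dopamine remains this potent and aripiprazole matches its height, GαoA plateaus are useless for our purpose. I would recheck after any drop in expression or shortening of the read time, since either may restore partial responses.

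Next I will move the efficacy comparison to arrestin recruitment, which leaves more headroom than Gαi1. The procedure will specify GRK2 levels and one read time for all assays. I will derive limits from pure and deliberately spiked material, with chromatography measuring the carryover directly.

Finally, the certificate must not call the product G protein-biased merely because its two maxima differ. That claim would require fitting all curves within each pathway together:

Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]

I would share Em, the system maximum, and n, the slope, and estimate efficacy τ and functional dissociation constant KA across concentrations A. The product's log(τ/KA) minus dopamine's would have to differ significantly between pathways, and I would repeat the comparison with Gαi1. Without a measurable response in both pathways, I would report no bias figure.

Today I will ask the manager to withdraw the 60% limit.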